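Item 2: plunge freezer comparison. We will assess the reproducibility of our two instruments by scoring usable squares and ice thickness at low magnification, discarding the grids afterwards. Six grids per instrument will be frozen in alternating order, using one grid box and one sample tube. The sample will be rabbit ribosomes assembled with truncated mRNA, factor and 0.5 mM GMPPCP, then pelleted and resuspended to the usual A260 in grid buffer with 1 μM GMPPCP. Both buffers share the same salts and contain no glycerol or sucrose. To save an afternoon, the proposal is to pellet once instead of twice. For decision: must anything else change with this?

A second pelleting earns its afternoon when something left over from assembly would interfere with the measurement. That applies when free nucleotide confounds a binding assay, unbound factor crowds particle images, or sucrose and glycerol carry through and alter contrast and blotting. Here the readouts are usable squares and ice thickness at low magnification, so the leftovers matter only if they change how the drop spreads, blots or freezes.

One spin will leave more GMPPCP behind. If one or two percent of the final volume were old supernatant, it would add 5–10 μM, well above the nominal 1 μM. That would matter in an experiment depending on the free nucleotide concentration, but it is negligible beside the buffer salts and should have no appreciable effect on viscosity or surface tension. The salts are the same in both buffers, and neither contains glycerol or sucrose, so there is no bulk difference for another wash to remove.

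A little more free factor will also remain, and protein can affect how a thin film behaves. However, the first spin removes most of it, and all twelve grids come from one tube, so both instruments receive the same mixture. Ribosome concentration is still set by A260, and a few micromolar of nucleotide contributes only around a tenth of an absorbance unit, small against the usual reading for a ribosome grid sample. Alternating the instruments spreads any ageing of the sample across both, while using one grid box limits differences between supports.

Factor occupancy and conformational state won't be measured, and because the grids are being discarded, nobody will later interpret a structure on the assumption of exactly 1 μM nucleotide. Six grids per instrument will reveal only fairly large differences in reproducibility, but that was equally true with two spins.

The comparison rests on both freezers receiving the same representative sample, and they still will. Pellet once and leave the rest of the plan as it is.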